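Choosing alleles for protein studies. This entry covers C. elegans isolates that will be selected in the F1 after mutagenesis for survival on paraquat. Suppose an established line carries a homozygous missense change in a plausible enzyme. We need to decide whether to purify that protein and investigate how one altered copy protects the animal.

1. Sequence the earliest unbackcrossed stock, retaining heterozygous calls. Two recessive mutations, both heterozygous, can mimic dominance, and the established line can lack one of them. That loss is inferred from a single iodide-selected worm isolate, so treat it as possible here.
2. Recreate the missense change in wild type by CRISPR, to separate it from other mutations.
3. Score heterozygotes and homozygotes at the screening dose. Protection confined to homozygotes means the allele is recessive, and the early sequence needs searching for a partner.
4. Approve the protein project only once a single recreated copy protects.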